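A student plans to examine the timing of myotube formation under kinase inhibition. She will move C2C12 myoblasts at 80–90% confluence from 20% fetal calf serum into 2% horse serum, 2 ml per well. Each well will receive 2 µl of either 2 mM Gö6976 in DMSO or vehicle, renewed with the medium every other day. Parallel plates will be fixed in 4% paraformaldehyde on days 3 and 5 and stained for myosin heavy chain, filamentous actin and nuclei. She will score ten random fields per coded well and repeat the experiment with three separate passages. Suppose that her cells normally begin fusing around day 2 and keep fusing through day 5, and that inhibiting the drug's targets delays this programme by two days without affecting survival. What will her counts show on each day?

Let's put the dose on the board first. Adding 2 µl of 2 mM stock to 2 ml gives us 2 µM Gö6976 and 0.1% DMSO. That is a reasonable cellular dose for inhibiting conventional PKCs and PKD, with a tolerable amount of solvent matched in the controls.

Could the inhibition fade between feeds? We would need to lose most of the active drug through breakdown or serum binding. With only 2% serum, a micromolar dose of a potent inhibitor and renewal every other day, that seems unlikely to erase the delay.

Could the treated cells catch up before we look? That would require the controls to plateau by about day 3, but we know they keep fusing through day 5. Both fixation days therefore fall within the useful window.

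Now we draw the control curve, rising from day 2, and slide it two days to the right. Treated cells start fusing around day 4. Their day 3 corresponds to a normal day 1, and their day 5 to a normal day 3.

So on day 3 we expect early myosin-positive myotubes in vehicle wells and almost none with the drug, although a few single cells may stain. On day 5, controls should have larger myotubes and a higher fraction of nuclei within them, while treated wells should contain small myotubes at roughly the day 3 control level. Her fusion counts will be lower with the drug on both days, and their rise by day 5 will show that fusion has started late.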